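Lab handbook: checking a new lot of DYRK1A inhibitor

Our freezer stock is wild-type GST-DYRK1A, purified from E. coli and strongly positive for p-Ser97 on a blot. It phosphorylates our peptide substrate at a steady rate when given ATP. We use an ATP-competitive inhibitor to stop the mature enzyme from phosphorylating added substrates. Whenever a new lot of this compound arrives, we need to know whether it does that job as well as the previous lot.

1. Use the wild-type stock as it is. Cold-expressed Y319E is needed when purified DYRK1A must gain p-Ser97, an event normally confined to folding. Here the phosphate goes onto fresh peptide, so existing p-Ser97 does not matter.
2. Titrate both lots together at the same ATP concentration, because ATP competes with the compound.
3. Measure peptide phosphorylation within the linear range, so that signal reflects rate.
4. Subtract the no-ATP background, normalize to vehicle and fit four-parameter logistic curves. Accept the lot if the IC50 values agree within normal assay variation.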